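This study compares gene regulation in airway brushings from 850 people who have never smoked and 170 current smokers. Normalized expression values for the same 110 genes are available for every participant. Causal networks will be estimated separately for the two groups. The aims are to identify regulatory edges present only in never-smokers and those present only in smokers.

Edges will be ranked by differences in their selection frequency, f, across resamples. Smokers will always be bootstrapped at 170.

For never-smoker-only edges, we will bootstrap all 850 and compute f(never) − f(smoker). Weak shared edges may enter this list, but equalizing sizes would usually sacrifice too many true differences.

For smoker-only edges, we will repeatedly select 170 never-smokers without replacement and compute f(smoker) − f(never, subsampled). Matching in this direction leaves power in smokers intact and generally maintains or raises AUROC.

Both choices will be checked on simulated networks at these sizes.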